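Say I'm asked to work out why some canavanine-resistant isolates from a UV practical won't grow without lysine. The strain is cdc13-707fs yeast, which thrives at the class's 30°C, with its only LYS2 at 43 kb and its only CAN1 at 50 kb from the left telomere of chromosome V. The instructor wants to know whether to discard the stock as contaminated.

These could well be real double mutants. Vigorous growth doesn't keep resection near the telomere: this strain exposes hypermutable single-stranded DNA to about 70 kb, covering both genes, so I'd expect UV sometimes to knock out both. Even without UV, mutation at 50 kb runs about fourfold high. I'll compare mutation rates and UV-induced double mutants against wild type with identically placed markers, grown at 30°C. If the excess belongs to the capping mutant, we keep the stock. For an unaffected marker, I'll seek a site matching wild type, starting just beyond 90 kb.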